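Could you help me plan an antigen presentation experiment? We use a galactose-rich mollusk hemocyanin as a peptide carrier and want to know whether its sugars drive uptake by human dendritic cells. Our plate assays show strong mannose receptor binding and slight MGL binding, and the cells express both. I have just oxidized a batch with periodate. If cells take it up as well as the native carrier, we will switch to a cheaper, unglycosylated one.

Hold off on that decision rule, because equal uptake could mean that the carrier has changed receptors. I expect your oxidized batch to bind mannose receptor less and MGL considerably more. Periodate leaves sugars without vicinal diols intact, including 3-substituted galactose and GalNAc, and may improve access to them. That mechanism is tentative, so establish how your own batch behaves.

First, repeat both plate assays with native protein, mock-treated protein, several periodate doses and a PNGase F digest. Digestion will probably weaken mannose receptor binding without shifting MGL. It leaves O-glycans and some N-glycans, so it cannot supply a sugar-free carrier either.

Second, validate any MGL gain. Reduce leftover aldehydes, check inhibition by EDTA and GalNAc, and include an oxidized glycoprotein that normally does not bind.

Third, measure uptake of each preparation while blocking MGL, mannose receptor or both. If MGL blockade matters more after oxidation, sugars are probably still delivering your carrier. Periodate can also crosslink subunits, which may affect uptake.

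Finally, test the unglycosylated candidate directly before switching.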